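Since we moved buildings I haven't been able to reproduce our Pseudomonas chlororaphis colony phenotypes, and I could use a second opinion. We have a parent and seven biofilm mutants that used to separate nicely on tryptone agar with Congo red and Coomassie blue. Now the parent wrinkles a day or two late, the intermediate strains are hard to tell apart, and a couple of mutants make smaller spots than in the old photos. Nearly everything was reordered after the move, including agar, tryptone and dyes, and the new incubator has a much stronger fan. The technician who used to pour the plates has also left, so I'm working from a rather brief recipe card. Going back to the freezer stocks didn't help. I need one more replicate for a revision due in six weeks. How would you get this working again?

My best bet is that the stronger fan is drying the plates, which would restrict spreading and shift wrinkling. Next I would suspect the agar, then the tryptone, with dye lots last. Pouring habits matter too, so ask the former technician about volume, drying time and brands, and check old orders.

This week, pour one batch at a measured depth and spot the parent, one intermediate and one strong mutant. Compare plates on the open shelf with plates in a loosely lidded box beside a beaker of water. Avoid sealing them, because oxygen affects wrinkling. Weigh the plates daily and log the temperature in both places. If the box restores the phenotype, you have your fix.

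In parallel, compare old and new agar and tryptone in all four combinations inside boxes, borrowing or ordering the original products now. Where the card is silent, start with 1% tryptone, 1% agar, 40 µg/mL Congo red and 20 µg/mL Coomassie blue, adding dyes after autoclaving. Keep drying time, inoculum density and spot volume fixed. If those two mutants stay small, plate dilutions beside the parent with and without Congo red, since a stronger dye lot could inhibit strains with envelope defects.

Aim to settle conditions by week three, leaving time for two full runs. If the strains separate but the timing stays late, run three independent cultures of each under the new conditions and report them as a separate experiment, without pooling them with the old data.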